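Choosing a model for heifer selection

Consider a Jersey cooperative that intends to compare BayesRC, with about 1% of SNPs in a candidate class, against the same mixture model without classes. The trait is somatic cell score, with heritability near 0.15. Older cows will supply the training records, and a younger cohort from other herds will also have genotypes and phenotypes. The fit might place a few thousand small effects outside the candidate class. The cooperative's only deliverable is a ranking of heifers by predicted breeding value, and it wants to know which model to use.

Thousands of small outside effects need care when someone wants to read them as biology. In simulated cattle traits of modest heritability, BayesRC can fit that many outside a class containing every causal variant, so a claim about what an annotation misses calls for matched simulations first.

This cooperative, however, wants only a ranking. Accuracy in independent animals does not depend on whether effects were assigned to the right class. Indeed, a perfect annotation improves prediction in cattle simulations even when the counts are badly misplaced. Ordinary validation is the right test, and it runs as follows.

1. Set the younger cohort aside before fitting. Its phenotypes must play no part in choosing candidate SNPs or tuning either model.

2. Apply the same genotype filters and allele coding to both cohorts, and adjust phenotypes for systematic effects such as herd, season and parity.

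3. Fit both models to the same training cows and SNPs. Run several chains and confirm that their predicted breeding values agree.

4. Predict each validation cow by multiplying her allele dosages by the posterior mean SNP effects and summing. Include the SNPs outside the candidate class, since they are part of the predictor being tested.

5. For each model, correlate predictions with adjusted phenotypes. Divide by the square root of the heritability of those phenotypes to estimate accuracy.

6. Regress adjusted phenotypes on predictions. A slope near one indicates that the predictions have about the right spread.

7. Obtain an interval for the difference in accuracy by resampling validation sire families, scoring both models on each resample.

If BayesRC is clearly more accurate, adopt it for ranking the heifers, however its effects are divided between classes. Otherwise, keep the simpler model.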